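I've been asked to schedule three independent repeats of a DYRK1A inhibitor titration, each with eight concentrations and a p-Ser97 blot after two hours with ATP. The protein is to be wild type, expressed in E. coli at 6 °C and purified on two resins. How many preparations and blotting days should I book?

Any count assumes that the reaction will restart after being held back. But conditions that postpone one step of maturation can also postpone the step that enables it, and then there is nothing ready to restart.

Ser97 seems to depend on prior activation-loop tyrosine phosphorylation, which the cold probably suppresses as well. Certainly, wild type made this way gains no p-Ser97 with ATP. I divide by vehicle minus no-ATP signal, so I'd be dividing by noise, however many repeats I booked.

Cloning therefore goes first on the calendar. I need the phosphomimetic Y319E, or Y319D, and neither Tyr321 equivalent, because those aggregate. I'll express it for 24 hours at 6 °C and test it beside wild type, with and without ATP. When the mutant alone shows a gain, I'll book three separate mutant preparations and a blotting run for each.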